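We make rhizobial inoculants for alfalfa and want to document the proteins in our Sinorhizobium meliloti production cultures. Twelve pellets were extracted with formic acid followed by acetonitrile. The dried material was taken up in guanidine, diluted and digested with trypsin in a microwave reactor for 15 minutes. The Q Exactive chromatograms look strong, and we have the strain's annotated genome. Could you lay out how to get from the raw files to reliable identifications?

The detail that stands out is the 15 minutes of heated digestion in guanidine. That treatment can leave heavily miscleaved peptides in the majority. Search engines commonly allow two missed cleavages, so good spectra from those peptides go unassigned, while the shorter peptides that do match make the report look normal.

First, find out what the instrument actually selected. Take the charge and m/z from every MS/MS scan, regardless of identification, and make a histogram of M = z × (m/z − 1.0073). Well-digested material lies mostly under 3,000 Da. If something like half of yours is heavier, suspect unfinished digestion. High charges support that reading, but an average around 3+ does not rule it out.

Second, set up the search against your strain's proteins with five missed cleavages. Permit about 6,000 Da, and make sure that length and charge cutoffs do not discard the same large peptides. This is where most of the benefit lies: expect between two and three times the default peptide yield. Settling for three missed cleavages could still cost you about a third of what five would find.

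Third, choose a few typical cultures and search each at two, three, four and five, keeping the false discovery rate at 1% and all other parameters identical. Extend the series if it has not flattened. Process all twelve with the lowest setting that comes close to the plateau.

Fourth, audit the additions. They should contain the extra internal lysines or arginines and be well separated from decoy scores. Check the isotope spacing of some heavy precursors to confirm their charges.

Finally, take a big improvement as a sign that future digests need attention. An hour at 50°C is an untested option worth trying.

These expectations rest on only a few Gram-negative organisms, so trust your own series over them. Protein counts may rise less, because many added peptides will belong to proteins already found.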